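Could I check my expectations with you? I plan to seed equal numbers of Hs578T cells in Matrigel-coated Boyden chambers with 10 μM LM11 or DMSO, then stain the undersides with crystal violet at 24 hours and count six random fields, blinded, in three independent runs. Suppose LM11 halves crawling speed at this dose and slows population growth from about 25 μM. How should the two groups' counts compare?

I picture one Hs578T cell arriving in the insert, rounded from detachment and newly exposed to LM11. It settles and spreads over the first few hours, then has to work through the Matrigel, find a pore and squeeze onto the underside. The drug is present throughout, so the cell should still be slowed when it crosses, assuming both compartments contain LM11 and there is the usual attractant below.

Could it be dying instead? To mimic a halving of motility, 10 μM would have to kill or detach something like half the cells within a day. Yet population growth only begins to slow at about 25 μM, and losses that large would be obvious in a growth measurement. A freshly detached cell in low serum may be somewhat more fragile, but Matrigel soon supplies attachment and survival signals, so substantial killing seems unlikely. By the same reasoning, cells that cross should divide at similar rates in both groups, with time for roughly one division at most.

I also wonder whether the slow cell could catch up before fixation. That would require the controls to run out of cells able to cross, leaving both groups at a plateau. With a Matrigel barrier, usually only a minority have crossed by 24 hours, so speed should still matter. The cell then stays attached underneath until it is fixed, and crystal violet records its arrival regardless of how fast it was moving.

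I therefore expect clearly fewer cells per field with LM11, with about half the DMSO count as a rough starting estimate. The ratio need not match the speed ratio, because crossing also involves attachment and matrix degradation, and slower cells may just miss the deadline. I would read the decrease as reduced invasion consistent with impaired motility, and run the experiment as planned.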